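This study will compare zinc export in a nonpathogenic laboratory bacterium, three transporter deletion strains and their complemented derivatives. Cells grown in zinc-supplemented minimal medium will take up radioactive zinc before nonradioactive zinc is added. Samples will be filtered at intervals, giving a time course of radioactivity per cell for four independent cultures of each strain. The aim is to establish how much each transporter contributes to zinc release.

Chase concentrations will be set strain by strain, because one strong dose could overload the sensitive mutants. Surplus zinc may inhibit cells and dilute internal label, so more chase can produce slower tracer loss.

1. We will determine every strain's half-inhibitory concentration for growth (IC50) in the assay medium.

2. We will test several chases, starting near a tenth of each IC50 and keeping a large excess over tracer. Strains will be compared at a shared tolerated dose where possible.

3. We will measure total cellular zinc by ICP-MS before and after every chase, since radioactivity cannot reveal unlabeled metal.

4. We will fit C(t) = C0 × exp(−kt) and report k, the initial net rate k × C0 and the fraction retained, alongside unchased controls. A parallel 100 µM EDTA chase will suppress uptake without adding metal.

5. Any dose that slows label loss while total zinc soars will be classed as overload and replaced by a lower one. It will not count as evidence of reduced total export.

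Evidence for the slowdown is narrow, and strains with ample export capacity may not show it. The dose series will check this directly.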